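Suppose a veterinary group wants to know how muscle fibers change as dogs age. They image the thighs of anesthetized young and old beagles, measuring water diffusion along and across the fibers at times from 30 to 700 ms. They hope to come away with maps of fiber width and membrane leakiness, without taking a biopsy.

In the permeable barrier model, borrowing axial diffusivity for free diffusivity D0 probably overshoots, making fibers look thinner and leakier. So first fit each dog's region-averaged radial curve with everything free. Divide that D0 by mean axial diffusivity beyond 50 ms. Human legs give about 0.9, but dogs need their own ratio. For mapping, multiply each animal's axial mean by the cohort ratio, fix D0 there, and confine the membrane time τ near the regional estimates. Then compare widths, because leakiness now mostly echoes D0 and your τ limits. And remember that even random parameters produce convincing numbers.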